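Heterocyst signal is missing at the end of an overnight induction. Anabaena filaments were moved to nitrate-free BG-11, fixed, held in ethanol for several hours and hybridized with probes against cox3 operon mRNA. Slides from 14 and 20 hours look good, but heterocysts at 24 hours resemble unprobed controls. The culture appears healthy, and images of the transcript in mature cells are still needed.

Let the culture grow another day and sample near 48 hours, adding intermediate times if possible. Keep the extended ethanol step. Newly completed envelopes probably block probes only temporarily, so quitting now can forfeit usable mature cells.

Do not assume that returning signal belongs to new proheterocysts. Confirm maturity by a thick envelope and reduced pigment, then record what share of those cells label, as recovery may be partial. Check the blank with a ribosomal RNA probe and an independent transcript measurement before reporting downregulation. These times derive from one strain and protocol, so verify them locally.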